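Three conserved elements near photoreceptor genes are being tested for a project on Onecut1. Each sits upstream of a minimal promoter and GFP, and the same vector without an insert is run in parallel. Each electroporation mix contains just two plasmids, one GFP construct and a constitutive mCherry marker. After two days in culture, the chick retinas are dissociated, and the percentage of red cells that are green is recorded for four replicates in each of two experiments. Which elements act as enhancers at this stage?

The right comparison follows from the sources of green cells. The empty vector yields a percentage L through promoter leakiness and counting noise. A construct carrying an element yields approximately P = L + E, where E is the additional activity that the insert supplies. Thus E = P − L.

Another term would enter if one group received a dominant-negative repressor fusion and the other only the repressor domain. The fusion can raise active enhancers generally while an empty vector stays dark. A claim of specific induction would then require exceeding the fold change of an enhancer from an unrelated cell type.

These mixes contain only a reporter and a marker. With no effector present, there is no fusion-driven rise to estimate, and the empty vector is the appropriate baseline.

Proceed as usual. Apply identical gates, compare each element's replicate percentages with those of the empty vector, and adjust for the three comparisons. Report P − L with its confidence interval, and call an element active if it reliably exceeds the empty vector in both experiments.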